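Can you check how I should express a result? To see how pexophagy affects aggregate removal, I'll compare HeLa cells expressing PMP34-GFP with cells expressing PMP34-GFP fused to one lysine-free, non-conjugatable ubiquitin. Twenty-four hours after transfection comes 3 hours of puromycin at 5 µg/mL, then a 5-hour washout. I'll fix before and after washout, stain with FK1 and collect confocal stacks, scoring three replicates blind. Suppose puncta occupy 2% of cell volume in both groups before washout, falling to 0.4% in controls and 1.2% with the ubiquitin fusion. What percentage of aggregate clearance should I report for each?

The detail to consider is that you are scoring aggregates with a ubiquitin antibody while one group has ubiquitin displayed on its peroxisomes. If FK1 stained that tag, peroxisomes would count as aggregates and make clearance look worse in exactly that group.

However, FK1 recognises polyubiquitinated conjugates and is not expected to detect a single ubiquitin. Your fusion has no lysines on its ubiquitin to support conventional chains, and it cannot be conjugated to other proteins, so the tag should contribute little signal. The matching starting values also fit this, since a substantial peroxisomal contribution should already have raised the fusion group before washout. I would use the measurements as they stand.

Calculate clearance as the fall in punctate volume fraction divided by its value before washout. For controls, that is (2 − 0.4)/2, or **80% clearance**. For the ubiquitin fusion, it is (2 − 1.2)/2, or **40% clearance**. Equivalently, 20% and 60% of the initial aggregate burden remain. The difference is 40 percentage points, so the fusion cells clear half as much over this interval.

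Work out the percentage separately for each replicate, using its own pre-washout mean, and then report the mean and spread of the three values. Use those replicates as the units for statistics, and show the underlying volume fractions so readers can see that both groups started with the same load.

Suitable wording would be: "During the 5-hour washout, the fraction of cell volume occupied by FK1-positive puncta fell by 80% in cells expressing PMP34-GFP and by 40% in cells expressing the ubiquitin fusion."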